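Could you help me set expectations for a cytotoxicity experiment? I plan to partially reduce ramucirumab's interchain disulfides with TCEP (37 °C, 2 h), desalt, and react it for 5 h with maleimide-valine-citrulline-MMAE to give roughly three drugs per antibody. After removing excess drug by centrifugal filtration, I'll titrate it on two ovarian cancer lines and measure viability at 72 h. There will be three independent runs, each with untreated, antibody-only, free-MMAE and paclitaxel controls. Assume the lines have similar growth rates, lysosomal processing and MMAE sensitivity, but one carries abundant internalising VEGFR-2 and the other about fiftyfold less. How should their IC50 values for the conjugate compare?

If I imagine both lines giving the same IC50 despite well-behaved controls, I would look first at the conjugate itself. Free MMAE and paclitaxel establish drug sensitivity, and the antibody-only wells test receptor blockade, but none shows that the modified antibody still binds VEGFR-2.

Could conjugation have spoiled binding? The interchain cysteines lie in the hinge and at the ends of the Fab constant domains, well away from the antigen-binding loops. Partial TCEP reduction largely spares the buried disulfides within the variable domains, and three drugs per antibody is a modest load. Ramucirumab also starts with subnanomolar affinity, so it would take a loss of orders of magnitude to erase targeting. I expect little change here.

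The other thing those controls cannot see is drug carried through filtration, which could kill both lines regardless of receptor level. However, the leftover material would mainly be intact linker-drug, which is much less potent than free MMAE until cleaved. Several rounds of dilution and filtration should leave too little to compete with receptor-mediated delivery. It is more likely to contribute at the highest doses, alongside nonspecific uptake of the conjugate, narrowing the gap without removing it.

With growth, lysosomal processing and MMAE sensitivity matched, delivery remains the main difference between these lines. I therefore expect the VEGFR-2-rich line to have a clearly lower IC50, plausibly by tenfold or more as a rough estimate. I would not expect exactly fiftyfold, because binding saturates and killing requires enough intracellular MMAE. The low-expressing line may respond only at concentrations where nonspecific uptake takes over, or may not reach 50% inhibition by 72 h. I would proceed as planned, titrating from roughly 1 pM to 1 µM and reporting its IC50 as above the top dose if necessary.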